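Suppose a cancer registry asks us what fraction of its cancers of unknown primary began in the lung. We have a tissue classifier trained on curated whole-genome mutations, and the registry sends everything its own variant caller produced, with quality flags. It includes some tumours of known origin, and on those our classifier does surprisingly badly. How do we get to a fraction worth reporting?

Don't expect the errors to average out. One false substitution, recurring in one context, can steer predictions consistently and cause most of the loss. Look for it first. In the known tumours, compare failed, passing and training spectra, and find the class inflated across unrelated cancers. Delete only its failed calls and rescore. Divide that accuracy gain by the gain from full filtering. The share can reach roughly four-fifths, though evidence is narrow, so confirm yours in held-out cases. Then filter fully, recheck accuracy and count the lung predictions.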